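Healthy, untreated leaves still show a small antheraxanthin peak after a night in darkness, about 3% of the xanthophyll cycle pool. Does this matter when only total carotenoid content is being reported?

No, it doesn't matter for total carotenoids. A little antheraxanthin after a night in darkness is normal in healthy leaves, and 3% of the pool is unremarkable. The cycle interconverts violaxanthin, antheraxanthin and zeaxanthin without changing their sum, so there is nothing to correct and no need for longer dark adaptation.

If you are summing HPLC peaks, include antheraxanthin with the rest, using its own response factor if you have one. The cycle pool is typically around a fifth to a third of leaf carotenoids, so this peak is about 1% of your total or less. If you are using absorbance of a whole extract, it is already counted. Just use the equations that match your solvent, and state whether the total is per leaf area, fresh mass or dry mass.

It would only become relevant if you later reported de-epoxidation state, in which case you would use the measured dark value as your baseline rather than assuming zero.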